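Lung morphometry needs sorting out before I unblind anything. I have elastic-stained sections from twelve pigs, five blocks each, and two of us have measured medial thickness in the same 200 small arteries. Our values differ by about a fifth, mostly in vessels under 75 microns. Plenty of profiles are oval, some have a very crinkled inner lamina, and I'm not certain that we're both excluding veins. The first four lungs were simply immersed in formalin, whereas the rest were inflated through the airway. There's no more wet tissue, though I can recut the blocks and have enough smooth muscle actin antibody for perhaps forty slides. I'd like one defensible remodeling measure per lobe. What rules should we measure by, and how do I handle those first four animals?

Use medial area normalized to the external elastic lamina's length, which largely corrects for constriction and collapse.

1. Trace both laminae, following every crinkle. Divide the area between them by the reconstructed vessel area (external lamina length squared, divided by 4π).
2. Accept only profiles with two complete laminae and a long-to-short axis ratio below 2.
3. Require an accompanying airway and exclude septal vessels. Actin won't distinguish veins.
4. Use reconstructed diameters of 75 to 200 microns, since smaller vessels are often incompletely muscularized and hard to identify.
5. Sample systematically from a random start, aiming for 20 arteries per lobe, and report the median.
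6. Train together on 30 vessels, then independently measure 50 fresh ones. Aim for an intraclass correlation above 0.8 and check Bland-Altman bias.

Make the eight inflated animals your primary analysis, with lobes nested within pig. Measure the first four identically and add them in a sensitivity analysis adjusted for fixation, because recutting won't undo collapse. Have an independent colleague check that the eight adequately represent each group. If not, use all twelve with that adjustment and acknowledge the confounding. Date these rules before unblinding.

Spend the antibody on three matched blocks per pig plus four controls, scoring muscularization below 75 microns as a secondary outcome so that distal disease isn't missed.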